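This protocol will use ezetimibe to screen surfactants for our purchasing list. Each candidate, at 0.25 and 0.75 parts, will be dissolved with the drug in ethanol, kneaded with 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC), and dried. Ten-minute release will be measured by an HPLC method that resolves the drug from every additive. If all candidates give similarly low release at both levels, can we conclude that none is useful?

Interference from the surfactants would ordinarily be the first objection, but the chromatography excludes it. Notice instead that every sample is dried inside the same large mass of filler. When a shared processing step sets the pace of release, differences between the ingredients under test can disappear.

Here, drying with MCC could impose that limit, perhaps through matrix-like aggregates. Ezetimibe made this way can stay slow despite tripled surfactant, high solubility and low crystallinity. A flat result could thus lead you to reject useful candidates.

Drying with MCC can also accelerate release relative to a dry blend, and laboratories' findings are inconsistent, so settle the process before screening.

1. Knead the drug and one surfactant, in minimal ethanol, with the croscarmellose alone.
2. Dry at 40 °C for a day, sieve to 0.3–0.85 mm, and blend in the MCC. This order can double early release.
3. Prepare the same composition by the draft method, with the same sieve fraction, and also make a dry blend.
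4. Compare early dissolution in triplicate, and screen the surfactants using the faster of the two solvent routes.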